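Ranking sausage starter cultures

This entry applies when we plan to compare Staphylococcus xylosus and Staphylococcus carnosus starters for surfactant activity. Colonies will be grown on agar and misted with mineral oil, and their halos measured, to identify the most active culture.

A verdict from halos alone could overlook the strongest extract, as happens with an S. aureus and S. epidermidis pair on 1.5% tryptic soy agar. For starters, where this is unproven, check as follows.

1. Grow three independent cultures each, to estimate error.
2. Vortex rinsed, unsprayed 18-hour colonies in 500 µL of sterile water for 10 seconds to extract them.
3. Measure 20 µL drops on Parafilm M after one minute, beside water and 1% SDS, because activity widens drops.
4. Rank drops and halos separately, since they may disagree, and name the assay behind each winner.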